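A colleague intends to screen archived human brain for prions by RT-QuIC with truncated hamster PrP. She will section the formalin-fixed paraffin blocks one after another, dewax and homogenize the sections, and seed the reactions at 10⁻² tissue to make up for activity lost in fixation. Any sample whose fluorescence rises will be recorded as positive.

Concentrated fixed brain does amplify, but in one such assay at least, so do some negatives at 10⁻² to 10⁻³. Her plan therefore risks false positives.

She should first exclude carry-over by defacing each block with one new blade and sampling with another. Suspect samples need recutting likewise, since a contaminated homogenate can react repeatedly. She should then find the dilution that best separates known positives from dozens of matched negatives, beginning with 10⁻⁴, which sacrifices some weak cases. I recommend screening at that dilution once the cutting is clean.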